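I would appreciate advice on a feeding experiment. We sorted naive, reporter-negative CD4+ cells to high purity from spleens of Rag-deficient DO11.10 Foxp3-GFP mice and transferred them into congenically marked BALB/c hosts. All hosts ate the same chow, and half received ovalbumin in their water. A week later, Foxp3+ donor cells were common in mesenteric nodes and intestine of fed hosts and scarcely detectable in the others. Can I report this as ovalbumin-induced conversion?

Yes, report conversion, comparing donor-gated Foxp3+ counts and percentages between your groups in each tissue.

Trouble arises when intact Rag-deficient DO11.10 mice are assumed to be Treg-free. Without ovalbumin, their gut Treg percentages can exceed wild type despite essentially none in thymus and few in spleen. That background is partly dietary and looks thymic by Helios, Neuropilin-1 and DNA demethylation. Reports are inconsistent, so anyone feeding intact mice should check each tissue and diet. You followed marked cells that started Foxp3-negative, which excludes those existing Tregs. Your usual analysis stands.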